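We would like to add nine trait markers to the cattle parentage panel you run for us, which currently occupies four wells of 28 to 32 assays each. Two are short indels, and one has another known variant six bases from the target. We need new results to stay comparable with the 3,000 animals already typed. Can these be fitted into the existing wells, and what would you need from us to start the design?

Probably most of them can, though all nine may not fit. iPLEX wells hold about 36 to 40 assays at best, so you have room, subject to free mass positions and primer compatibility. We would keep the existing primers and well assignments fixed and design around them. Any that do not fit could go in a fifth well, which adds cost per animal but leaves the parentage assays undisturbed.

Short indels usually type well. The variant six bases away would sit under the extension primer and could cause allele dropout, so we would extend from the opposite side, or use a degenerate base if that side is unsuitable.

To start, please send:

1. Each marker's identifier, position, genome assembly and alleles, stating which allele is associated with the trait.

2. At least 100 bases of flanking sequence on each side, with the exact indels and known neighbouring variants marked.

3. Your breeds and a priority order for the markers.

4. DNA of known genotype, ideally two or three animals per genotype, especially carriers of rare alleles.

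5. About 48 previously typed samples, including some parent and offspring trios, to confirm concordance and call rates before switching.

The 3,000 earlier animals will remain comparable for parentage but will lack the trait genotypes. If you want those too, put all nine in a separate well, so archived DNA needs only one reaction.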